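An amyloid biochemist would naturally assume that protein clusters silenced by an inhibitor of formation on fibrils must have formed on fibrils. But the inhibitor can also neutralise finished clusters made from free protein, so their origin is misread.

A botanist might likewise blame misshapen petal cells on hydrogen peroxide loss after repeated iodide treatment. Yet the treatment also raises the superoxide signal, by an unknown route, and either change could be responsible. Each tool reaches further than its label says.

Try this exercise.

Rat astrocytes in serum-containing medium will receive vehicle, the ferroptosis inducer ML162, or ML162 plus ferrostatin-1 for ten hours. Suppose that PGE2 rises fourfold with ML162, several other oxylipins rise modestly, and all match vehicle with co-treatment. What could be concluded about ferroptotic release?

The solution starts from the reliance on one inhibitor, whose side effects would be indistinguishable from its intended effect. The counterpart of the extra clusters, or of superoxide, is basal prostaglandin production. Ferrostatin-1 can suppress this in healthy mouse fibroblasts, and might in astrocytes. If it quartered output in any cell, an untouched fourfold induction would look fully rescued.

Conclude only that PGE2 rose and stayed at vehicle levels with co-treatment, with basal suppression not excluded. To go further, include ferrostatin-1 alone. Dependence predicts co-treated values close to that group's, rather than four times higher. Include cell-free medium too, because any oxylipin that fails to exceed it may simply have gone unconsumed as cells died.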